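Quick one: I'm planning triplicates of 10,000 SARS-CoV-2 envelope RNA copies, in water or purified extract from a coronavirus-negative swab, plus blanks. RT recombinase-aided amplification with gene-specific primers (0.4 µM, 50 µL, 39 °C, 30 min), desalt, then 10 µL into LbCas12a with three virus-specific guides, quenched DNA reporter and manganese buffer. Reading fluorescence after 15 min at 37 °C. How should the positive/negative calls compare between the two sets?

I'll follow the RNA from the start. Ten thousand copies is far too many for sampling to leave a tube empty. In water, some could stick to plastic, while in extract, residual RNase could destroy some. But the extract is purified, and this kind of amplification typically detects roughly tens to hundreds of copies, so I'd need to lose around 99% before calls became unreliable. That seems unlikely with freshly diluted RNA.

Next the RNA becomes cDNA and then amplicon. Here the two sets really differ, because human nucleic acid can occupy recombinase and divert primers into side products. Heavy background, roughly hundreds of nanograms or more, can suppress weak targets. An ordinary aliquot of swab extract usually carries less, and this target isn't weak. I could imagine a somewhat lower yield, but hardly a failure after 30 minutes.

Desalting then leaves some product behind, and only part of the remainder goes forward. Still, 0.4 µM primers can support roughly tens to hundreds of nanomolar amplicon, while Cas12a responds well to around a nanomolar. Even a tenfold loss should leave enough, and the cleanup helps even out salt differences between the sets.

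Finally, could the reporter be cut without viral amplicon? Manganese boosts Cas12a activity and can loosen its specificity, so I wonder about human DNA or primer products activating it. They would have to rival abundant, perfectly matched target within 15 minutes, which is unlikely provided the guides don't overlap the primers. Including unspiked extract among the blanks checks that directly.

I expect the calls to match: three of three positive in water, three of three positive in swab extract, and blanks negative. Fluorescence may be a little lower in extract, or indistinguishable if both plateau. That would show the matrix is tolerated at 10,000 copies, without establishing equal detection limits.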